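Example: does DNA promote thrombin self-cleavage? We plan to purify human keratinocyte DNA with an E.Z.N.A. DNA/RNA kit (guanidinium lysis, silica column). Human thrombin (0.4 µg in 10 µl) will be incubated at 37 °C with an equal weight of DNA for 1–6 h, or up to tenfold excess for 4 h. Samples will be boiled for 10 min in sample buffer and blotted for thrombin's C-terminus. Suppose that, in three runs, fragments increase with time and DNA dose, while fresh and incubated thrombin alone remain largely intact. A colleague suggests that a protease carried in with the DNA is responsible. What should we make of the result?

Let's compare the tubes. Incubated thrombin alone shares the warming and boiling, so those steps alone cannot explain the fragments. The other tube receives DNA plus whatever eluted with it. A contaminating protease would also give more cleavage with time and dose, so those trends cannot answer our colleague.

What would that protease have to do? It must survive guanidinium lysis, stay on silica through the washes, elute with DNA and be active enough to cut a visible share of our thrombin, all from just 0.4 to 4 µg of purified DNA. That procedure both denatures and removes proteins, and no added protease is described. Meanwhile, we already have roughly 1 µM of a protease known to cleave itself, with positively charged exosites that bind polyanions. DNA could readily bring thrombin molecules together or expose their cleavage loops. Contamination is much the less likely explanation.

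Could the eluate change the conditions instead? Thrombin responds to salt and pH, so we should keep the buffer and elution volume matched across tubes. However, residual guanidinium or ethanol after normal washing should be far below the levels needed to unfold it. DNA might also alter gel loading, but that would not make discrete fragments accumulate over hours at a fixed dose.

We should therefore read the result as good evidence that DNA promotes thrombin self-cleavage under these conditions. If our colleague wants direct confirmation, the selective thrombin inhibitor argatroban should suppress the fragments, but nothing here points to a carried-in protease.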